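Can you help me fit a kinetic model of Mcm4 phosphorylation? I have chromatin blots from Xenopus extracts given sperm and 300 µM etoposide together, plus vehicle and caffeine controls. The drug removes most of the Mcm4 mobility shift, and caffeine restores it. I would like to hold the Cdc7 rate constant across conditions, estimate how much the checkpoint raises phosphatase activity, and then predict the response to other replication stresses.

Those data cannot justify a shared kinase rate. Etoposide given with sperm traps topoisomerase II during decondensation, producing stunted nuclei with reduced chromatin Cdc7 independently of the checkpoint. Your fit would assign that deficit to the phosphatase and overpredict responses to other stresses. Caffeine does not settle this, because the lost shift probably requires both reduced Cdc7 and checkpoint-driven dephosphorylation. Normally the kinase has capacity to spare.

Collect new inputs before fitting.

1. Allow about 30 minutes for nuclear assembly, inspect the nuclei, then add etoposide or vehicle. Verify checkpoint activation and comparable Cdc7 binding.
2. Expect little change in the steady shift. To reveal dephosphorylation, block Cdc7 with 50 µM PHA-767491 at 60 minutes and sample over three minutes, with and without 5 mM caffeine.
3. Bisect each Mcm4 band into equal upper and lower halves, calculate 100 × upper signal / total signal, and fit the decline.

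Reports from other laboratories are mixed, so check early against late dosing in one extract. If early dosing lowers Cdc7, give your original dataset its own kinase term.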